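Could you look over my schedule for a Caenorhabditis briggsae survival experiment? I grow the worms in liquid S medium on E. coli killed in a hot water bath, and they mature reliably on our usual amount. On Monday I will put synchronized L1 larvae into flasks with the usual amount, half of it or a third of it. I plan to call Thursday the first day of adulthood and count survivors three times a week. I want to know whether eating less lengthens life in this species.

The main change I would make is to feed every larva your usual amount and reduce the food only in adulthood. Heating probably destroys nutrients needed for growth, so a ration that works reliably may have almost nothing to spare. In C. elegans, halving heated food can send larvae into dauer, an arrested stage, although live food may tolerate dilution by a few tens of times. Two of your three groups might contain no adults on Thursday.

1. Prepare the food at a fixed temperature for a fixed time, and keep its storage and the number of worms per milliliter constant.
2. Rear one common population on the usual ration. Once they are young adults, wash them and divide them among your three food levels.
3. If you need restriction from hatching, first try that food batch at 200, 100, 75, 50, 33 and 25 percent. Run live bacteria at matching levels to separate the effect of heating from that of quantity.
4. Record the adult fraction in this pilot daily for about a week. Look for thin, dark larvae that do not pump, and test a sample in 1 percent SDS, which dauers survive.
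5. Accept only levels at which nearly everyone matures. If a level fails, dilute less, raise the baseline or return to restricting adults. Following the few that escape arrest would give you the lifespan of a selected minority.
6. Set your dates after that, verify adulthood in each flask before counting survivors, and recheck every new food batch.

Be cautious about rescuing growth with peptone, since it can itself shorten worm life. The evidence for the narrow margin is thin even in C. elegans, and your species may differ. The pilot will locate its limit, while only the survival experiment can tell you which ration extends life.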